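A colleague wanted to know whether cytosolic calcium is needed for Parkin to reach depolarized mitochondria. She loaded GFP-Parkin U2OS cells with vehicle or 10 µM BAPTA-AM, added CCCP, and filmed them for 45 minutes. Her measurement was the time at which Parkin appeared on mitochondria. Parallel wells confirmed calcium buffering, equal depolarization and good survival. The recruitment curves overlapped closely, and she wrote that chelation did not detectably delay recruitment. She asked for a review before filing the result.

Her design and conclusion are sound. The concentration deserves a moment's thought because 10 µM BAPTA-AM can suppress general autophagy. That becomes a problem when an experiment scores the disappearance of mitochondria, since stalled degradation can be mistaken for a specific calcium requirement in mitophagy.

She, however, timed the arrival of Parkin. This follows PINK1 accumulation on the outer membrane and needs neither autophagosome formation nor lysosomal digestion. A slowdown in those later processes would not explain her overlapping curves, so there is no reason to hold up the result for an LC3 turnover titration.

She should finish the analysis as planned. For each independent experiment, she can plot the fraction of cells with mitochondrial Parkin against time, read off the half-maximal time, and report the difference between treatments with a confidence interval. Her existing controls address the relevant concerns, namely that the chelator worked, the cells were healthy and CCCP acted equally in both groups. The statement can be filed as written, because it claims only what she measured.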